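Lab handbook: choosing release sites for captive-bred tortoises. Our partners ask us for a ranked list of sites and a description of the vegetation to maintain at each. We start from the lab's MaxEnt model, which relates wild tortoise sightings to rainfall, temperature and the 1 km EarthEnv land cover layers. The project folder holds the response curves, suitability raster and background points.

1. Read all land cover curves together. These scores blend cover with agreement among source maps, so declines across nearly every class may track classification uncertainty.
2. Map each pixel's highest class score, excluding open water but including unmodelled land classes. Disagreement lowers this maximum.
3. Compare that map with suitability, and its values at sightings with background values, because no fixed cutoff exists.
4. If leading sites score low, survey them before ranking or prescribing vegetation. Mosaics, ill-fitting classes and mapping errors look alike, so cutting clearings for supposedly edge-loving tortoises could damage good habitat.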